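A mouse geneticist would naturally assume that once a gene is deleted and its message has fallen, its function is gone. Yet kidney tubule cells keep the transporter LAT4 for weeks afterwards, so early measurements can understate its role. More generally, an unchanged outcome says little until the supposed loss has been verified.

**Worked case.**

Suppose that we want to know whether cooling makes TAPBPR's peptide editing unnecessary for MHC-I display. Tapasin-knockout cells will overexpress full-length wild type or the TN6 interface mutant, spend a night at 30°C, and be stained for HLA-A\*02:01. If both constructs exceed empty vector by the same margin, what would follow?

The inference takes a genetic change for a complete loss, although any function left over can sustain the outcome. TN6 occupies the place of the newly deleted kidney, and its rescue would be wrongly credited to cooling. Here, though, the activity belongs to the mutant itself, so delay will not remove it.

Even without cooling, full-length TN6 restores surface HLA-A\*02:01. It has lost binding to folded MHC-I but probably still chaperones nascent molecules. Replace the transmembrane domain and tail in both constructs with the HLA-G transmembrane domain, allowing them to reach the surface. Establish at 37°C that only wild type rescues, and then repeat at 30°C, with empty vector at each temperature.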